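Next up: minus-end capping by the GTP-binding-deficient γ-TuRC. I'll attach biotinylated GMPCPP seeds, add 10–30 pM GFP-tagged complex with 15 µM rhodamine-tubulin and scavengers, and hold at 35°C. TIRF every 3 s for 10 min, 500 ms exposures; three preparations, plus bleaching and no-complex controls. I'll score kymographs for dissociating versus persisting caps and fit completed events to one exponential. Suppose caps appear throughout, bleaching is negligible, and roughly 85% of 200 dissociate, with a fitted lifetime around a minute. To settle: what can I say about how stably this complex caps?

Caps appear throughout the movie, so some will still be bound at the last frame simply because they arrived late. Could that cutoff seriously distort the split between dissociating and persisting caps? It would if the lifetime were comparable to the recording, but here the recording is about ten lifetimes long. A cap arriving with three minutes left has roughly a 95% chance of leaving on camera, so the unfinished events should come mainly from the last minute or two.

For steady arrivals and a single exponential, the fraction still bound at the end is roughly the lifetime divided by the movie length. That is about 10%, or 20 of 200 caps, against the 30 scored as persisting. Late arrival therefore accounts for much of that small group, and I won't describe it as a separate, stable population. The 170 departures were seen directly, and a longer recording could only add to them.

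Fitting only completed events favours short ones, but at this ratio it lowers the lifetime by roughly 10%. That is similar to the statistical uncertainty from 170 events, about 8%, and leaves the answer at around a minute. The 3 s interval gives about 20 frames per average event, and negligible bleaching means that loss of GFP can be read as the complex leaving. Ten minutes is long enough, and the acquisition can stay as planned.

I can say that the GTP-binding-deficient γ-TuRC caps minus ends transiently under these conditions. At least about 85% of observed caps dissociate, with a mean lifetime of around a minute. That corresponds to an off-rate of roughly 0.017 per second and a half-life of about 40 s. I'll report the dwell-time distribution and the fit for each of the three preparations, and list the remaining 15% as still bound when imaging ended.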